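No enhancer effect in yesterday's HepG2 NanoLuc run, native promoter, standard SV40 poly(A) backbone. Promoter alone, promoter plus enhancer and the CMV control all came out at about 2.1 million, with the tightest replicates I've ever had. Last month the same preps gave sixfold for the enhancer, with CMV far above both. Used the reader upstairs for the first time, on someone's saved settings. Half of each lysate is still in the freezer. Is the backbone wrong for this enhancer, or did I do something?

My best bet is that the upstairs reader was saturated. Three very different constructs giving the same number, with unusually tight replicates, is what a detector at its ceiling looks like. NanoLuc is very bright, and the saved settings may have been meant for a dimmer assay. The backbone is fine, since these same preps gave you sixfold last month.

You can probably rescue the experiment from the frozen lysates:

- Thaw them on ice, mix, and make tenfold dilutions down to 1:10,000 from a little of one CMV and one promoter-only sample. Use the same lysis buffer, ideally with 0.1% BSA to limit enzyme loss to plastic.
- Bring the dilutions to room temperature, add fresh substrate, wait about three minutes and read alongside a buffer blank.
- Use your usual reader and last month's settings if possible. Upstairs, lower the gain or add attenuation, setting it on the CMV wells.
- Find a range where a tenfold dilution gives a tenfold drop, then read all the samples there.

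If the strongest dilutions stay near 2.1 million and the constructs separate further down, you've confirmed saturation. Yesterday's numbers can't be corrected, so use the new readings, and repeat any normaliser reading that may also have hit the ceiling. Leave empty wells around CMV, as its light can spill into its neighbours.

If the buffer blank also reads high, check that the saved protocol is really luminescence and reads the right wells, then try fresh buffer and reagent in case of NanoLuc contamination. Only if the blank is low and all three constructs dilute linearly but remain equal would I suspect that one DNA mix went into every well, and repeat the transfection.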